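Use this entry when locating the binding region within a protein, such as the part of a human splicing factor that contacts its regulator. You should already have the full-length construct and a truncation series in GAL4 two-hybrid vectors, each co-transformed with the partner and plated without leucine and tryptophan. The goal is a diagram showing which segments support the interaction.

Every colony descends from a separate transformant, and sometimes only about 5–20% report a genuine interaction. A few streaks can therefore erase a binding region from your diagram.

1. Assay the full-length protein first, because the prevalence of this behaviour is unknown and its response rate sets your sample size.
2. Pick 50–100 colonies per construct, using 100 for decisive negatives. Keep them separate, because mixtures hide the rate.
3. Patch lightly onto X-α-Gal plates lacking leucine, tryptophan, histidine and adenine to test activation, and onto plasmid-selection plates to establish viability.
4. Process both empty-vector controls in equal numbers to measure background.
5. Score everything on one day, three to five days later, so counts are comparable. Record growing blue patches over viable patches.
6. Apply Fisher's exact test against the controls, extend borderline counts and repeat the transformation, because a reproducible excess is what establishes interaction.
7. Label zeros "not detected", since rates up to roughly 3/n remain plausible.
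8. Verify sparse positives by pull-down, and do not rank affinity by frequency, which does not measure it.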